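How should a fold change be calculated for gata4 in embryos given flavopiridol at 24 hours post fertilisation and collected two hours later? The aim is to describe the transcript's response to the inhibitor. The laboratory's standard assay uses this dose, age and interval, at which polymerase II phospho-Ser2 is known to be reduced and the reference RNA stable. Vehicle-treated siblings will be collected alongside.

With doubling each cycle, starting RNA is proportional to 2^(−Ct). Taking ΔCt = Ct(gata4) − Ct(reference) cancels input, and ΔΔCt = ΔCt(drug) − ΔCt(vehicle) removes the baseline for that age. The fold change is therefore 2^(−ΔΔCt).

This ratio describes the moment of collection. After a day or more, transcripts can have rebounded, and over several days phosphorylation can recover, so long treatments need both measured early and late. Here collection comes at two hours, under conditions already validated for inhibition. Calculate 2^(−ΔΔCt) from that one time point and read it as the inhibited response.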